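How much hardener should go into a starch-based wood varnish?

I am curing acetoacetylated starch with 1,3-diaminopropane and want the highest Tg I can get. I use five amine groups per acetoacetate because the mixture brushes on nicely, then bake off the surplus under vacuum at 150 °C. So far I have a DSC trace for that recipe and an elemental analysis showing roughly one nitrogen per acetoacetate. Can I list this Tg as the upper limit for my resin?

Your hardener has three carbons between its nitrogens, and you are using it in large excess. Many molecules will therefore attach by one end. The free end can attack the nitrogen-bearing carbon of its own enamine, closing a ring of n + 3 atoms, where n is the spacer length. Yours would be a favorable six-membered aminal, which occupies an acetoacetate without joining chains.

With long diamines, baking converts pendant amines into crosslinks as the surplus leaves, so Tg reaches a plateau. These rings apparently survive the bake, even in thin films. Your resin may well reach a higher Tg with less hardener.

Here is how to find out.

1. Prepare films at 0.8, 1.0, 1.2, 1.5, 2.0 and 2.5 amine groups per acetoacetate, plus your present 5. Cure and strip them identically.
2. Make a matching set with a long ether diamine as a control.
3. Measure Tg and transition width, since the transitions may be broad. Expect a maximum near 1.0–1.2 with your hardener and a plateau with the control.
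4. Take infrared spectra before and after stripping. Enamine bands near 1649 and 1597 cm⁻¹ should replace the ketoester bands at 1739 and 1714 cm⁻¹. If 1739 returns at high feed along with a band near 1238 cm⁻¹, suspect aminal. Unreacted acetoacetate would show the ketone at 1714 as well.
5. Compare solvent swelling or rubbery modulus, and choose a feed that combines high Tg with a tight network.

Your elemental analysis cannot settle this, because nitrogen in a ring counts just like nitrogen in a bridge. It can look stoichiometric while Tg falls.

The ring explanation is probable, but the evidence is indirect and the best ratio may differ for starch. Step 5 will show whether your varnish really loses crosslinks.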